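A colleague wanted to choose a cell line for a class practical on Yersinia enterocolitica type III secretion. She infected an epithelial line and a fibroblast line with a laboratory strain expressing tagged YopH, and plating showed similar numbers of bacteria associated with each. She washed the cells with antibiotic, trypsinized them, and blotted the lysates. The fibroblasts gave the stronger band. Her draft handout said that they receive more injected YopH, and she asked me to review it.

The handout claims more than the blot shows. Trypsin removes exposed protein, but it spares YopH held in or secreted by internalized bacteria. Lines that bind equally can differ severalfold in uptake, which could explain her stronger band. Her colony counts cannot settle this, because they add the internal and external bacteria together. I recommended the following work.

1. Infect both lines on chamber slides with the medium, dose, and duration used for the blot. Include an earlier time, before rounding makes the cells hard to score.
2. Label the unpermeabilized cells with an antibody against the bacterial surface. Then fix, permeabilize, and label all bacteria in another color. Those showing only this later color are inside. Stain the YopH tag and actin too.
3. Count inside and outside bacteria in about 150 cells per condition, across independent experiments. Note any YopH concentrated around internal bacteria, which would suggest secretion from within.
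4. Calculate fibroblast-to-epithelial ratios for the band, internal bacteria per cell, and external bacteria per cell. Suspect uptake if the first two agree. Dividing the band by external counts leaves the internal contribution in place.
5. Repeat the blot and counts for each strain or treatment, since YopH itself opposes uptake. Plot signal against uptake, and see whether conditions with matching uptake give matching bands.
6. Examine dephosphorylation of a YopH substrate such as p130Cas. If the line with less YopH shows more of it, band intensity may not represent effector reaching its targets.

Should the signal follow uptake, her handout ought to describe more cell-associated YopH accompanying more internalization. Should uptake prove negligible or similar, her original reading remains reasonable. These checks are correlative and give no correction factor. They cannot show how much YopH is still inside bacteria or rule out an additional difference in surface injection.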